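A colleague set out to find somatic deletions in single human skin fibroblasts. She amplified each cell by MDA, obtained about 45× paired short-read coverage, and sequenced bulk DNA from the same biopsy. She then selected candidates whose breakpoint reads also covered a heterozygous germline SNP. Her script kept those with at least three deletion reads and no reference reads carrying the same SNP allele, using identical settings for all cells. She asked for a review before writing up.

The most important change is to stop rejecting candidates over a single reference read. Mismapping and incorrect clipping produce such reads at real deletions, so expect this script to miss around 30% of them. Relaxing it admits more chimeras, which a fixed three-read minimum cannot reliably control across cells. I recommend this rerun.

1. Assemble a consensus of the clipped bases at each breakpoint. Credit reads matching it at over 70% identity if they are clipped within 3 bp, or are unclipped but mismatch the reference. Add flanking pairs whose inserts exceed the mean by more than three standard deviations.

2. Require two supporting reads, and assign the deletion to the SNP allele with more support. At every linked SNP, accept at most one non-supporting read on that haplotype and no supporting reads on the other.

3. Reject events with more than 40% inverted supporting pairs, or with internal heterozygous SNPs averaging above 10% minor allele fraction.

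4. Remove events found in bulk and those that bulk coverage cannot assess.

5. Within each fibroblast, compute T(c) by dividing candidates with c supporting reads by genomic positions with c phaseable reads. Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), using nonnegative parameters. This assumes that real deletions are independent of depth while errors decline. Keep calls reaching the smallest threshold where ΣE(c)/ΣT(c), summed from it upward, is under 0.1. Omit cells with a failed fit or no decline.

6. Scale k1 to the genome for burden, since only about a quarter of positions can be phased.

Confirm the allowance by comparing recovery of phaseable germline heterozygous deletions with zero and one conflicting read, and repeat this if depth or chemistry changes. Check precision against unamplified DNA from a related clone if possible, because resequencing the MDA product preserves early chimeras. Evidence is thin beyond small deletions, so mark kilobase calls as provisional, especially those with junction homology, and inspect them for loss of depth and heterozygosity.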